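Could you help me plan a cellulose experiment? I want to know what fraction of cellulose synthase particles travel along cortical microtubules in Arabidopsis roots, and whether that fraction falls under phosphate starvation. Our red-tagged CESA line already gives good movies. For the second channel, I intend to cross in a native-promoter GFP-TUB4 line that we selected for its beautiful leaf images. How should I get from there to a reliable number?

Hold off on that cross. Ordinary GFP-TUB4 can look excellent in leaves while staying cytosolic in roots, and particles following unlabelled microtubules would be scored as off track. Sister lines will probably behave alike, and boosting expression with 35S reduces growth and survival.

1. Remake the reporter with Thr166 changed to alanine, taking tubulin's starting methionine as residue 1. This is the change that gives strong root labelling. Retain the N-terminal GFP and about 1.5 kb of native promoter.
2. Screen around ten lines in your target root cells, looking for sharp filaments and little background.
3. Under both phosphate conditions, count filament crossings per unit line length and check the GFP against tubulin immunostaining. This tells you whether microtubules are going unlabelled.
4. Measure root elongation, skewing and cell-file twisting beside untransformed controls, as the evidence for normal growth is only descriptive.
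5. Cross a validated line to your CESA plants. For each root, divide the particle tracks that follow microtubules by all tracks scored, then compare treatments.

Normal dynamics remain unconfirmed for T166A, so verify your main finding with another microtubule marker.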